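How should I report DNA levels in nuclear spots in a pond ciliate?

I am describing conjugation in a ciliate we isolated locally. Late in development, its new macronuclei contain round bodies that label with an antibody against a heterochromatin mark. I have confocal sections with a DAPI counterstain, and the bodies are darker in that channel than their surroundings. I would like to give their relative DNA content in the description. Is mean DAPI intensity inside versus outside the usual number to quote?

Best answer: Try an independent DNA label first. In Tetrahymena, Pdd1p-positive heterochromatin bodies look dim with DAPI yet stain intensely with an anti-DNA antibody, so they probably concentrate DNA. Nobody knows why, and another dye could mislead you equally.

Your ciliate may or may not behave this way. Stain it with a sequence-independent antibody against double-stranded DNA, confirm that DNase removes the signal, and compare bodies with nucleoplasm after subtracting background. Add fluorescence in situ hybridization (FISH) if you know an eliminated repeat. Report both stains, and avoid claiming depletion if they disagree.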